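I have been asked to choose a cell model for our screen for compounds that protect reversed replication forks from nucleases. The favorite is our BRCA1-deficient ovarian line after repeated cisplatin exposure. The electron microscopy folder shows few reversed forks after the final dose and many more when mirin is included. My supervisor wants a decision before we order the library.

The screen needs forks that really get degraded, and this rescue doesn't establish that. Mirin also suppresses detectable gaps behind forks and may steer repriming forks into reversal, so I could see rescue where reversal was rare all along. I'll measure degradation on DNA fibers under matching treatments. I'll also count reversed forks without mirin in BRCA1-restored cells, which protect them, comparing single and repeated dosing. Mirin-sensitive tract shortening would justify our model. Intact tracts, plus reduced reversal in repeatedly dosed restored cells, would suggest there is little for our compounds to protect.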